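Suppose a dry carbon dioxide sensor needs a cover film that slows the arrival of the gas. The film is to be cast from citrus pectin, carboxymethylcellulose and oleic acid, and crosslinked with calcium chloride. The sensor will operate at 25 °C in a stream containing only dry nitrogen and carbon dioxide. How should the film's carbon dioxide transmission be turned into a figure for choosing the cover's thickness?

Gas dissolves at one face of a film, diffuses across and leaves at the other. At steady state, the amount crossing per unit time, Q, is proportional to the area A and the partial pressure difference Δp, and inversely proportional to the thickness L:

Q = P × A × Δp / L.

The measured permeance is Q/(A × Δp), so multiplying it by L gives the permeability P.

This constant belongs to a particular gas in a particular material. When the gas is dry oxygen, the calcium salt matters, since propionate or acetate gives citrus pectin a lower P than the same amount of chloride. That benefit varies among laboratories and calls for a chloride control.

This stream carries no oxygen, however, and changing the salt offers no clear improvement against carbon dioxide. Crosslink with calcium chloride as planned. Measure permeance and thickness on several independent films, average their P values, and cast the cover to a thickness of P divided by the carbon dioxide permeance you want.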